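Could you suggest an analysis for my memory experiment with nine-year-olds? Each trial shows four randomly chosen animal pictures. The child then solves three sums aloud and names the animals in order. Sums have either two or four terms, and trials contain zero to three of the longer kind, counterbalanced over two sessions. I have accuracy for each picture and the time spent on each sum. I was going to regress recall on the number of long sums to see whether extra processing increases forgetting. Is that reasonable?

Your data arise from children storing a set of pictures and then holding it through a variable amount of arithmetic. Every sum falls within every picture's retention interval, so your regression is appropriate.

More care is needed when children memorize the answers they calculate. Answers to multi-step sums tend to be recalled worse, and with a fixed mix of lengths, the easier answers are followed by more long sums. That can conceal forgetting. Your animals are chosen at random and shown before any arithmetic, so they carry no cost from a sum of their own.

Go ahead and fit logit(P correct) = child intercept + picture position + session + d × number of long sums, with position categorical. A negative d means that replacing a short sum with a long one lowers recall. For a rate per second, use total solution time in place of the count.

Look at each session and position before pooling. Describe the result as forgetting during processing, because longer sums add interference as well as time.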